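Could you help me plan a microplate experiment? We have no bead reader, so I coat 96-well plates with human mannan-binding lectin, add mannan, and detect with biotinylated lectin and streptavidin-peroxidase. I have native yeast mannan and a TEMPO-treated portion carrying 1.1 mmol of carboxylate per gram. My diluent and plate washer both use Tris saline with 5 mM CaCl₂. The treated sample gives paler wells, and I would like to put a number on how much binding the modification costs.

Make calcium a variable in your plate layout, because the number you get at 5 mM may overstate the cost. Raising calcium to 30 mM or more can restore some binding of oxidized mannan while leaving native mannan unchanged. Your top dose of 100 ng/mL will contain just 0.11 µM carboxylate, so the polymer cannot be using up the calcium. However, calcium could still alter its local charge or shape, and arithmetic cannot exclude that.

First, make three buffers containing 20 mM Tris, 150 mM NaCl and 0.1% Tween-20, pH 7.4, with 5, 30 or 100 mM CaCl₂. Use the matching buffer for capture, every wash and detection. Wash by hand if necessary, since your washer would return every well to 5 mM.

Next, run both polymers in each buffer as twofold dilutions from 100 ng/mL. Go well below 3 ng/mL so that the native curve leaves saturation. Give each buffer its own blanks, and check that binding disappears when EDTA exceeds calcium.

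Then choose a blank-corrected absorbance on the rising part of both curves, and calculate R = oxidized concentration / native concentration at that absorbance. If R drops with calcium while the native curve stays put, your buffer accounted for some of the deficit. Quote R at the lowest level where it stops dropping, adding levels if required, and show all the others. Expect a real gap to remain.

Add wells with 5 mM calcium and 75 mM extra NaCl, which match the ionic strength of the 30 mM buffer. Similar recovery there would point to charge screening. The mechanism is unsettled and the evidence is narrow, so let your own plates establish the effect's size.

Finally, measure molar mass by size-exclusion chromatography with light scattering before attributing the remainder to shorter chains. Further oxidation levels would help too. Describe your result as combined capture and detection, and add about 1.2 mM free calcium for any physiological claim.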